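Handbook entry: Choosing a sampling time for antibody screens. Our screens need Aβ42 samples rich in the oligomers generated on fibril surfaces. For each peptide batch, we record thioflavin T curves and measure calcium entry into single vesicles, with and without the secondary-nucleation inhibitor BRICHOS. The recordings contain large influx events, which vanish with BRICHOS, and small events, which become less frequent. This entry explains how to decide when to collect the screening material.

An influx assay counts an oligomer only while it is active, so preventing its formation and neutralising it afterwards look alike. Blocking fibril surfaces should spare primary production, which makes complete loss a warning. Collecting the most sensitive population could fill the screen with primary oligomers, so establish origins first.

1. Sample several monomer concentrations from early lag to plateau. Compare reactions at their own half-times, because inhibition delays aggregation.

2. Separate the populations, because pooled counts hide different origins. Take normalised histograms A and B where each dominates, and fit H(n,t) = a(t)A(n) + b(t)B(n), where n is ions per event and a and b are counts. Check the residuals. Confirm that the shapes survive dilution to 10–20% responding vesicles, since multiple hits can mimic large events.

3. Compare each count with fibril mass M, because a substantial rise before fibrils grow suggests primary formation. Globally fit dO/dt = k₁m^p + k₂m^q·M − k₃O, where O is oligomer abundance, m is free monomer, and p and q are reaction orders. Constrain m and M with the fibril curves. Inspect early times, where a secondary-dominated model underpredicts primary products.

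4. Add about 2% seeds and confirm that the lag largely disappears. This bypasses primary nucleation, so secondary products should dominate.

5. Repeat with a chemically unrelated secondary-nucleation inhibitor, which is unlikely to share the same side effects. It should selectively reduce the secondary product.

6. Add BRICHOS to preformed aggregates and count each population. Prompt loss reveals action after formation, although it proves neither binding nor disassembly.

When the tests agree, collect where the secondary population dominates, even if BRICHOS only partly reduces it. Otherwise, label the material as having an unresolved origin. Either sample may also contain inactive oligomers that this assay cannot see.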